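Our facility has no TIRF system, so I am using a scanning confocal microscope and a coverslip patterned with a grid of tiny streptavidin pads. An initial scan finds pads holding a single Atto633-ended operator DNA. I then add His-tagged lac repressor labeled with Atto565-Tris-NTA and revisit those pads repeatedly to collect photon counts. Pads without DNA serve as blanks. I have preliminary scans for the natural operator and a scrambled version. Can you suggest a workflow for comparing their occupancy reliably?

Plan to cut the red dye away between the locating scan and the addition of repressor. Your blanks account for sticking to pads, but they lack Atto633, which has been described as attracting Atto565-Tris-NTA. Label caught that way would light up exactly the pads that contain DNA, making the scrambled sequence look more like the operator. Confocal detection is as vulnerable to this as TIRF. Parking the beam on each pad until it goes dark is no assurance, because the bleached molecule is still attached.

1. Rebuild both DNAs using a biotin primer and a dye primer that has a restriction site, such as NdeI, some six bases in from its 5′ end. Check for a single cut that leaves the operator region and its flanks anchored.
2. On a practice grid, find how much enzyme and time make the loss of red pads level off. Scan an enzyme-free grid equally often to account for bleaching. Afterward, apply a DNA stain to make sure the cleaved templates are still there.
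3. On the real grid, deposit the operator sparsely and scan, then deposit the scrambled DNA and scan again. Save both address lists along with reference bead positions. Use low power, since a bleached pad would later pass for a cleaved one.
4. Shutter the lasers and digest with the sample left in place.
5. Exchange thoroughly into binding buffer to clear the enzyme and released ends. Rescan, realign on the beads, and strike out pads that are still red.
6. Start acquisition and introduce repressor. Count signals at the listed addresses, setting the positional tolerance from the offsets measured on your own instrument.

I cannot tell you how large the effect will be. The evidence is a qualitative observation of this one label pair on a polystyrene coating, and it does not show whether bleached dye sticks. Run the scrambled DNA with and without cleavage, once with labeled repressor and once with Atto565-Tris-NTA alone. A drop after cleavage points to the dye. If neither comparison shows a difference, keep the inexpensive site in your primer and leave out the digestion.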